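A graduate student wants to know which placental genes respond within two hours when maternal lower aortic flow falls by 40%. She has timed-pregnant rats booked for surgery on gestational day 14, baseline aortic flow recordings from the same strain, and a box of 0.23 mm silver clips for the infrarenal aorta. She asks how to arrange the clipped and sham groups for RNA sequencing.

**Question 1. Would her planned groups reveal the response to a 40% flow loss?**

No. A 0.23 mm clip nearly closes the aorta, so she should expect to lose roughly 85% of distal flow on placement. She would be sequencing the response to severe restriction. The familiar 40% figure for this model does not describe immediate aortic flow.

**Question 2. What must she do before collecting tissue?**

She should try a gap near 0.43 mm in pilot dams, with 0.38 and 0.48 mm spacers available. With a transit-time probe below the clip site and anesthesia steady, she records for ten minutes before clipping and five minutes afterward. Each dam's percentage reduction is 100 × (1 − flow after / flow before). She widens the gap slightly if this overshoots the target and narrows it if it falls short. She can then compare dams given the calibrated clip with shams.

**Question 3. Can she simply adopt 0.43 mm?**

No. That size rests on limited, older calibration, and its effect depends on animal size and clip design.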